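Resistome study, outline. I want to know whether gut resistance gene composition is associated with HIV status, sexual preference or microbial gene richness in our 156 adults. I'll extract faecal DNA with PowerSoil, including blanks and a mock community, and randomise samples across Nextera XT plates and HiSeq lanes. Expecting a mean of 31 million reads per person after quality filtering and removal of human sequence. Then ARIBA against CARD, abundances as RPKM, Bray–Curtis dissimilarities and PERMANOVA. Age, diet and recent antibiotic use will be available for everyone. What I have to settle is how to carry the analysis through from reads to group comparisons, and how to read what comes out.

If this ended in a false association despite clean blanks and an accurate mock community, I would first look at sequencing depth, since RPKM cannot restore a gene that ARIBA failed to assemble. Roughly, a 1 kb gene needs fifty reads, which is 1.6 RPKM at 31 million reads and 3.2 at half that depth. Dominant gut tetracycline, macrolide and beta-lactam genes run to tens or hundreds of RPKM, and these drive Bray–Curtis. To mislead me, the marginal genes would have to make up a substantial share of abundance, with depth also tracking the groups. With randomised plates and lanes, that seems unlikely. Counts of detected genes are more sensitive, so I would calculate microbial gene richness at a common depth.

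The other thing those controls cannot see is overlap among the predictors. Men who have sex with men often have Prevotella-rich microbiota and may be overrepresented among the HIV-positive participants. That could produce an unadjusted HIV association, but both variables are recorded, so a joint model can separate them unless they almost coincide. A cross-tabulation will show that.

I would go ahead as planned, summarising ARIBA results by reference cluster, calculating RPKM against total filtered non-human reads, and excluding housekeeping targets that lack the resistance variant. I would then run PERMANOVA on Bray–Curtis with marginal tests for HIV status, sexual preference, age, diet and antibiotics, with and without richness, since richness may mediate an effect. I would report R² and check dispersion, and I expect adding log read depth to change little. A significant term can then be read as a real association with relative resistance gene composition, probably explaining a few percent of the variation and possibly reflecting which taxa are present, without implying causation or phenotypic resistance.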